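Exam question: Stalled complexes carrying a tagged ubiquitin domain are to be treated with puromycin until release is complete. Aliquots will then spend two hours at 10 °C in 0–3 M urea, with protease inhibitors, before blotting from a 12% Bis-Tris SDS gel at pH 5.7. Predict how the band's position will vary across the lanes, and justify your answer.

Model answer: The lanes differ in pretreatment, and denaturing electrophoresis does not invariably cancel such differences. Peptidyl-tRNA, for example, can run faster on this gel after intermediate urea, without the shift indicating cleavage or unfolding. Although the mechanism is unknown, the tRNA must be attached, since RNase A digestion restores uniform migration.

Here puromycin takes every chain off its tRNA before any urea is added. The molecules being blotted are therefore released chains, for which the ordinary expectation holds. They should form one level row at the free-chain position, whether or not they unfolded during incubation, and can be measured with boxes at a single height.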